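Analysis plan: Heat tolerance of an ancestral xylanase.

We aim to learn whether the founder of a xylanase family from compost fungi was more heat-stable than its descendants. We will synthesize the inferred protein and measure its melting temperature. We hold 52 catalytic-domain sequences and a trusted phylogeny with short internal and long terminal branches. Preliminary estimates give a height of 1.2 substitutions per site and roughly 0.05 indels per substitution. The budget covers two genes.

The usual approach is to supply the trusted phylogeny to an aligner such as PAGAN, but here that could damage the very ancestor we need. In divergent, indel-rich, star-like families, a correct guide tree can worsen PAGAN and Clustal Omega near the root while helping elsewhere. The cause is unknown. Wrongly included residues could destabilize our protein, and we would mistake an alignment error for ancient heat sensitivity.

1. We will confirm tree height, shape and gap frequency. If height approaches 2.0 at our indel rate, or the rate approaches 0.125, we will reconsider synthesis, because no aligner is likely to recover the root.
2. Our main alignment will use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to give better deep ancestors than phylogeny-aware programs. If we include further domains, we will use E-INS-i (`--genafpair --maxiterate 1000`).
3. Our second will use PRANK with the trusted tree, since PRANK benefits from it at every depth. Any PAGAN or Clustal Omega run will build its own guide. We will avoid default FSA.
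4. Both alignments will go untrimmed into marginal reconstruction with likelihood-based indel inference, on the trusted tree.
5. We will mark disagreements as uncertain and flag any root much longer than its counterpart or modern xylanases. Splitting homologous residues across columns appears more harmful than overmerging, probably because it adds ancestral residues. Alignment length cannot substitute for this check.
6. Because these rankings come only from simulations, we will settle close choices by simulating on our tree with plausible indel rates and running both pipelines. After aligning each inferred root to the true one, we will calculate accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length, without averaging over nodes.
7. We will synthesize both roots and claim greater ancestral stability only if both support it.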